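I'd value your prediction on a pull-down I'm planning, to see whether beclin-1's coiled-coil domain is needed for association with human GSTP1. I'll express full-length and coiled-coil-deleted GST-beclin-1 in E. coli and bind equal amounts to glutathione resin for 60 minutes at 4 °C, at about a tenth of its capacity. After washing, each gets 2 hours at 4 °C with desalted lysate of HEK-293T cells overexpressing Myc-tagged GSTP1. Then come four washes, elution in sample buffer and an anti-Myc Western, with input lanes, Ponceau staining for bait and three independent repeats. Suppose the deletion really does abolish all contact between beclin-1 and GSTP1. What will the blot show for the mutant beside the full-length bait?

Your comparison assumes that GSTP1 reaches the beads through beclin-1, with only a small background shared by both baits. But GSTP1 is itself a glutathione S-transferase and binds immobilised glutathione, which is a standard way to purify it. About nine tenths of your resin's capacity is free, and desalting removes the lysate glutathione that would have competed. Ordinary washes won't reliably remove it, and sample buffer will release it.

That background is equal in both tubes, but it only subtracts usefully if it is small beside the real interaction. Here free glutathione sites greatly outnumber bait molecules, so direct capture is likely to swamp any contribution from beclin-1. Sticking to the GST tag would be minor by comparison. Inputs, Ponceau and repeats would all look fine.

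Expect a strong Myc band with the mutant, about as intense as with full-length bait, falsely suggesting that the coiled coil is dispensable. Resin-only and GST-only lanes would expose the problem by showing the band too, but wouldn't fix it. I'd switch to MBP-beclin-1 on amylose resin, with an MBP-only control, where the mutant should fall to background while full-length bait retains GSTP1.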